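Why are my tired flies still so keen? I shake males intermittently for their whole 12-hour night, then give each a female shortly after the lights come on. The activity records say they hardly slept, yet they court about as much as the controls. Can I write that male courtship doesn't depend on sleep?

Morning courtship generally survives one night of shaking (ZT12-ZT0, where ZT0 is lights-on), so that claim goes too far. Slide those 12 hours to ZT16-ZT4 and courtship drops. Extend them to 16 and it drops severely. This may vary by strain, so pilot yours.

Try ZT12-ZT4, shaking 15 seconds a minute, alongside unshaken males. Add a ZT20-ZT4 group at 30 seconds a minute, which gets identical total shaking and stops at the same moment. If that group courts far more, the amount of shaking cannot explain the deficit, which points to extended sleep loss.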